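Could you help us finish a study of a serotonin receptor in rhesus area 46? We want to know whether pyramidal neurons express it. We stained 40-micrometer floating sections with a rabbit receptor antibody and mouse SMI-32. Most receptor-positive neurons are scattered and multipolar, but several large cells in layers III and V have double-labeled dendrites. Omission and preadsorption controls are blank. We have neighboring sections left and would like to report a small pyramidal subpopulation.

Hold back the word "pyramidal," even with "putative" attached, until you have checked these cells' shapes and tested the receptor against an independent principal-cell marker. SMI-32 also stains dendrites of some large multipolar neurons that are probably interneurons. If your receptor is confined to interneurons, they could explain every double-labeled cell. Size adds little because SMI-32 favors large cells, and your controls would be blank either way.

1. Survey all the receptor-positive neurons. If obvious pyramidal cells are negative amid this largely multipolar population, suspect that the large exceptions are interneurons too.
2. Collect confocal stacks and follow each double-labeled dendrite home. Accept only a pyramidal soma with a dominant apical dendrite running toward the pia. Several comparable radiating dendrites make a cell multipolar. Do not classify processes without a soma.
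3. Stain neighboring area 46 sections for the receptor and neurogranin or CaMKIIα. Real pyramidal expression should show up again. This step and the tracing carry most of the decision.
4. Keep your rabbit antibody and protocol, choosing a marker raised in another host if possible. Should you have to switch receptor antibodies, confirm that the large cells are still visible, because a weaker stain can conceal overlap.
5. Test for GAD67 and subtype markers such as parvalbumin, ideally in the same cells as SMI-32. A GAD67-negative soma settles nothing, since some interneurons have too little there to detect.

Meanwhile, write "large SMI-32-positive neurons of undetermined type." Change that to "pyramidal" if shape and the independent marker both support it, or "multipolar neurons, probably interneurons" if both oppose it. Report disagreement as unresolved, and use "GABAergic" only with direct labeling.

The evidence for these multipolar cells is limited and qualitative, and they have not been directly shown to be GABAergic. Your receptor may really be in pyramidal neurons, which these checks should reveal.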